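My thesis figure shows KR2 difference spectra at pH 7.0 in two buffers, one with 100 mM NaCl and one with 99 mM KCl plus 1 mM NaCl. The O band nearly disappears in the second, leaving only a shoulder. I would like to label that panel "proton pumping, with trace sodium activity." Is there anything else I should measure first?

Swapping in KCl and assigning the rest to sodium or protons is customary, but it overlooks KR2's weak potassium pumping, which probably produces your shoulder. Add a sample containing 1 mM sodium plus non-transported N-methyl-D-glucamine at identical pH and ionic strength, and credit potassium with any excess above it. The literature is divided, so confirm with a potassium titration at fixed sodium.

Drop "proton pumping" unless currents recorded at different intracellular pH values support it. The O band can change without any change in transport, so its loss identifies no ion.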